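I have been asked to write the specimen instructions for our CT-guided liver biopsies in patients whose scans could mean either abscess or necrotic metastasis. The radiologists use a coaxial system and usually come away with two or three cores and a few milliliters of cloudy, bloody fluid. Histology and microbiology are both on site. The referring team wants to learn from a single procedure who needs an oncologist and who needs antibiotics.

The natural first draft says tissue to histology, all fluid to culture. But that rests the whole cancer question on a few narrow strips, which may contain only debris or reactive rim. Any tumor cells in the syringe would go unseen.

So I need a cell block too. I will specify cores first, into 10% formalin, followed by suction with a 10 mL syringe on the introducer just before it comes out. Failed coring should not cancel this in a stable patient. Microbiology gets sterile, unfixed portions, including one for anaerobes. The remainder gets formalin and paraffin embedding every time, since a handsome core can still be falsely benign. I must settle volumes with both laboratories.

Either specimen can establish malignancy, and bacterial growth cannot exclude it.

For lung lesions, blocks find fewer cancers than cores, yet adding them seems to cut misses by about half. That evidence is thin, and liver is an extrapolation. I will therefore track what fraction of our eventually confirmed cancers appeared only in the block.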